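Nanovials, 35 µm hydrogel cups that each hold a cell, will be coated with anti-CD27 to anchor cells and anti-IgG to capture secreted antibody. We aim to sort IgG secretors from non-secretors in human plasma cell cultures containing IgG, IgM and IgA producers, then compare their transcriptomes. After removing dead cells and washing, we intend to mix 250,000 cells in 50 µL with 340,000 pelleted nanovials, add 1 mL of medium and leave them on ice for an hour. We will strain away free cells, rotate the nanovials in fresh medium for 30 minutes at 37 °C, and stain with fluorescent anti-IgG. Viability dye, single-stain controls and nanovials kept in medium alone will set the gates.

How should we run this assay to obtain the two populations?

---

During loading, every nanovial already carries anti-IgG and shares a small volume with all 250,000 cells. Ice slows secretion greatly, but some release continues during cooling and handling, and damaged plasma cells spill stored antibody. Suppose 100,000 cells make IgG at 1,000 molecules per second when warm. Release at just one to ten percent of that rate for an hour would supply roughly 10,000 to 100,000 molecules per nanovial. The cups also retain only part of their own occupant's output during the shorter warm incubation, so this background could rival a weak secretor's signal. Washing beforehand cannot remove antibody released later, and straining cannot remove antibody already captured.

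Nanovials kept in medium alone never encounter this IgG. A gate based on them could therefore call IgM and IgA producers positive, shrinking the negative population and blurring the transcriptome comparison. Empty nanovials from the cell-containing tube do share the exposure, although gating on them cannot restore lost separation. Intercepting IgG during loading can, and 10 µg of soluble anti-IgG supplies about forty trillion molecules, at least a thousandfold excess over the estimated release.

Transfer during the 30 minutes at 37 °C should matter less. Free cells have been removed, the medium is fresh, and rotation disperses escaping antibody, while each secretor keeps a high concentration inside its own cup.

Surface IgG and reagent cross-reactivity are smaller concerns still. Plasma cells display little membrane IgG, and those that do belong to the IgG class anyway. Ordinary gamma-chain-specific reagents bind IgM and IgA too weakly to compete with true signal.

The assay should be run with the loading step protected, since shared IgG is a likely source of false positives, although its size is uncertain. Include excess unlabeled, soluble anti-human IgG from the moment cells meet nanovials, using a reagent that competes with the capture antibody, and wash it out thoroughly before warming. Then set the secretion gate against empty nanovials in the same sample, sorting viable, singly occupied cups on either side.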